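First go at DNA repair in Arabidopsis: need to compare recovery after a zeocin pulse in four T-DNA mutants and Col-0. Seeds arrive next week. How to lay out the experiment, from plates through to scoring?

I'd use root regrowth as your main readout, since it's cheap and follows each seedling through recovery.

1. Genotype the lines for homozygosity. If you need to bulk seed, grow Col-0 alongside, and add a sensitive control such as ku70 or lig4.
2. Sterilise seeds, stratify for two to three days at 4°C, and grow vertically for five days on half-strength MS with 1% sucrose and 1% agar, at 22°C in long days.
3. Pilot Col-0 with two hour pulses of 0, 10, 30 and 100 µg/ml zeocin in liquid medium. Choose a dose that slows growth but allows recovery. Use one batch, protected from light.
4. Treat 20 seedlings per genotype alongside 20 mock controls, wash three times and transfer to drug-free square plates. Put Col-0 on every plate and vary positions.
5. Mark the root tips and scan daily for five days. Measure new growth blind in Fiji, relative to each genotype's own mock.
6. Run three independent experiments and test the genotype by treatment interaction, accounting for plate and experiment.

Propidium iodide staining of spare roots at 24 hours (10 µg/ml) will show meristem cell death. Regrowth also depends on checkpoints, so follow up interesting mutants with neutral comets at 0, 1 and 3 hours after washout to measure repair itself.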